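It is easy to read strong first-day gene silencing in the marine microbe Schizochytrium as a forecast for the whole fermentation. The silencing RNA is, after all, encoded in its genome. Nevertheless, repression slackens as the culture ages, possibly because the cells cannot amplify the signal.

First-day counts also mislead when Candida yeast is treated with fluconazole and cyclosporin A. Numbers fall at first, but the cultures are multiplying by the third day, for no established reason. Both forecasts fail by extending an early effect through a long treatment.

**Practice problem**

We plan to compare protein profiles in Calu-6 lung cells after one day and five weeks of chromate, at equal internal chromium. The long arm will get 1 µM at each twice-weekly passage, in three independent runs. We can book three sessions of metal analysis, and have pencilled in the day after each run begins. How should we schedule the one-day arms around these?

Every measurement falls at the start of an exposure whose end is what matters. If the effect declines, replication will only make an overestimate more precise.

| System | Continuing input | Early reading |
|---|---|---|
| Microbe | Silencing construct | Knockdown |
| Yeast | Drug pair | Killing |
| Lung cells | Chromate | Chromium content |

One-day arms matched to those readings could be overloaded in all three runs, confusing dose with duration.

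The cases need not share a mechanism, and Calu-6 must be tested. But in passaged A549 cells, chromium can settle near a third of its 24 h value despite redosing, for unknown reasons, so rearrange the bookings. Use the first for pellets from weeks one and two of a chronic pilot, to look for a plateau. Use the second for a 24 h dose series at the same harvest density, starting with 0.1–1 µM, and interpolate the match. Only then schedule the one-day arms, saving the third session for sister cultures from the final harvests.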